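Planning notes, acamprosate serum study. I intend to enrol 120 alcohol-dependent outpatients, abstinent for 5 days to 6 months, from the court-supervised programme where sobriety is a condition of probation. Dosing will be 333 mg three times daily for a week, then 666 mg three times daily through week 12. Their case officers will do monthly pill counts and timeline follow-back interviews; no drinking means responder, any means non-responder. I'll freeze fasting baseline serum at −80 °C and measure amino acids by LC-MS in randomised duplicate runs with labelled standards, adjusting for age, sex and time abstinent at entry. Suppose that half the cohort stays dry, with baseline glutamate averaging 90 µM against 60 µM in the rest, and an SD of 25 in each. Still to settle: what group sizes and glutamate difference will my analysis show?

Your LC-MS controls could all pass and the answer still be wrong, because none checks the responder label. Participants would be admitting a probation violation to the officer who enforces it. Concealment is therefore likely to be common, and pill counts cannot detect drinking.

The error runs one way: drinkers get counted as responders. With truthful reports, you would have 60 per group and a 30 µM difference. If a fraction f of drinkers deny drinking, and denial is unrelated to glutamate, you get 60 + 60f responders and the difference shrinks to 30/(1 + f). Concealment by one in ten would barely matter, but with liberty at stake, half or more is plausible.

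At half, you would see 90 responders averaging 80 µM against 30 non-responders averaging 60. At 80%, you would see 108 against 12, with a gap of about 17 µM and a standard error of roughly 8, which is borderline. Adjusting for age, sex and prior abstinence will not repair this.

So expect something like 90–110 apparent responders, 10–30 non-responders and a difference of roughly 16–20 µM, although the exact concealment rate cannot be known beforehand. Have independent research staff conduct the interviews, with confidentiality from the court that you can legally guarantee and explain at consent. Add blood phosphatidylethanol at baseline and monthly, allowing for residual levels in recently abstinent entrants, and use frequent urine ethyl glucuronide tests to catch smaller lapses. Count either an admission or biochemical evidence of new drinking as non-response.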